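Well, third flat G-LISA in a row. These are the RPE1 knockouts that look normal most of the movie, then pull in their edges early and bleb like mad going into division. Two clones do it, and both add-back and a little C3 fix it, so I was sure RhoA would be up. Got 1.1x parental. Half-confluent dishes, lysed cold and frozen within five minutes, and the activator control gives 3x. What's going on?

My bet is that RhoA is up, but only in G2 or around mitotic entry, and the rest of the dish is diluting it. If 5% of cells are in that window with three times the parental activity, the lysate reads 1.1x. Your handling and activator control look fine, and two clones plus add-back make the phenotype convincing, so I'd skip a fourth purely asynchronous run.

The rise could also be local, with active RhoA misplaced at the cortex and little change in the total. Or RhoA is normal and the defect lies in myosin regulation or membrane-cortex attachment. C3 could rescue either, because lowering normal Rho activity also relaxes the cortex.

The quickest check is to fix unsynchronized parental, knockout and add-back cells and stain for phospho-MLC, phospho-histone H3 and DNA. Compare about 30 prophase cells per line, with interphase neighbors as a reference. Extra cortical phospho-MLC only around division supports a brief burst of contractility, though it doesn't prove RhoA is responsible.

For the G-LISA, enrich for that window, with an asynchronous dish of each line alongside. Give 9 µM RO-3306 for about 18 hours and lyse one set while still blocked. That's your G2 sample, which should have high cyclin B1 and low phospho-histone H3. Wash the rest three times with warm medium, and lyse at 10, 20 and 40 minutes. Film a sister dish first to confirm that the phenotype survives and to pick the timing, and check that the lines enter mitosis comparably, since RhoA normally rises then. If they don't, the G2 sample is your fairest comparison. Lyse on the dish and rinse gently, or you'll lose the rounded cells you want. If release is poor, try 150 to 200 nM palbociclib for 24 hours and catch G2 and the mitotic wave after washout. Avoid nocodazole, which activates RhoA itself and holds cells past your window.

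If that's still flat, image a sensor such as dTomato-2xrGBD every minute or so, aligning cells to nuclear envelope breakdown. That can catch an early or local rise. If the sensor also matches parental, look at ROCK and myosin phosphatase if phospho-MLC was high, or phospho-ERM if it was normal.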